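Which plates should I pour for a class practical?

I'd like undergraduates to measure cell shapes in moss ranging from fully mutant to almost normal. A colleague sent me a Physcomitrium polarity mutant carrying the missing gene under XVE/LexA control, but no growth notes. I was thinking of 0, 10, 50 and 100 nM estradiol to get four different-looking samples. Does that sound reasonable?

Best answer: Your three induced samples might look identical. Intermediate forms can all occur below 1 nM, just a doubling apart. That evidence is narrow, so pilot your line at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Pour 1 µM too before deciding it has topped out or doesn't work, as some lines need that much. If that boosts expression or recovery, explore 1 nM to 1 µM. Choose your class doses under the microscope. RT-qPCR may blur the lowest ones, and even full induction needn't match the native gene family's output.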